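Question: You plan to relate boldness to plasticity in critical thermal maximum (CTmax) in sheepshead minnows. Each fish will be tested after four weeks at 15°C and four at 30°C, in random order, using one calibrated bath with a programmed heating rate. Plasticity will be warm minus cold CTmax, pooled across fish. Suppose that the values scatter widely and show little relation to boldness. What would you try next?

Model answer: Inconsistent heating is the usual suspect, but a single calibrated, programmed bath makes it unlikely.

What does vary is the subjects' experience before nominally identical measurements. Physiological states can outlast their causes, so a uniform assay may partly report the preceding weeks. Purified rat insulin-producing cells, for example, divide when given glucocorticoids early in serum-free culture but can fail to respond a week later. They remain alive, and the reason is unknown.

Here, some minnows take their cold test after a warm month and a heating trial, and others after neither. In killifish, that history adds about 1°C to cold CTmax, probably through slow reacclimation or lasting heat hardening, whereas earlier cold does not detectably change warm CTmax. If minnows share this trait, warm-first fish will seem less plastic, adding scatter that could hide a relationship with boldness.

Random order cannot cancel a one-sided carryover, so I would test for it before buying more fish. I would fit temperature, order and their interaction, with mass, sex and a random intercept for fish, then contrast the orders at each temperature with confidence intervals. A gap confined to 15°C would support the suspicion. I would then examine boldness within each order group, and run any repeat entirely cold first, with constant-temperature controls.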